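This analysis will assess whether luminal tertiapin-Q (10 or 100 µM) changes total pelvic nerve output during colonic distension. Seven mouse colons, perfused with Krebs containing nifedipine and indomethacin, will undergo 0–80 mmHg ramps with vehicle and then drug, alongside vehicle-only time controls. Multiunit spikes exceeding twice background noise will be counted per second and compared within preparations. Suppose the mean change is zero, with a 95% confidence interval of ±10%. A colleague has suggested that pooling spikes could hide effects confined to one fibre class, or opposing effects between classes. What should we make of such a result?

Pelvic afferents include classes with different thresholds and adaptation, so the colleague's mechanism is real. A class supplying a fifth of the spikes could change by 30% and move the total by only 6%, within the interval. Larger opposing changes could also cancel, although cancellation throughout the ramp would require a close match between classes recruited at different pressures. However, the stated question concerns total output. If class-specific changes sum to nothing, the total really is unchanged, so pooling does not undermine that answer.

Drift could conceal a real change, but it would need to be similar in size and opposite in direction. The vehicle-only time controls would expose this, and unless they shift appreciably, it can be dismissed.

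The result should be read as an informative negative. Luminal tertiapin-Q at the tested concentrations does not change mean total pelvic nerve firing during 0–80 mmHg distension by more than about 10% under these conditions. It does not establish that every fibre class is unaffected, or that the target channels have no role, since luminal peptide may reach the endings poorly. Single-unit analysis would address a separate question and is not needed to support this conclusion.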